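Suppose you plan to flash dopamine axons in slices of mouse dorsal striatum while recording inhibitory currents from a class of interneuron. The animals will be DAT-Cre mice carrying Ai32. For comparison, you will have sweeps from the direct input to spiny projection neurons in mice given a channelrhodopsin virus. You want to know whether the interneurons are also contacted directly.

Record your direct reference in Ai32 mice too, under matching conditions. To see why, write each sweep's latency as L = T + d + e, where T is circuit time, d a constant route delay and e zero-mean noise.

These currents start later with Ai32, probably through lower expression, although altered terminals remain possible. Subtracting means across routes leaves a difference in d that can mimic another synapse. Within one route, it cancels.

Since SD(L) = SD(e), jitter cannot reveal d, and dorsally it stays low with both routes. Compare it separately, and take matching Ai32 latency with low jitter as support for direct contact, short of proof.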